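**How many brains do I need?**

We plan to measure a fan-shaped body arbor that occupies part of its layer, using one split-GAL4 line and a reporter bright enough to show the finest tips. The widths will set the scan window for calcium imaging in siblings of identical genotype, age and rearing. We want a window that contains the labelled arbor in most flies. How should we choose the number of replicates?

**Best answer**

Most people would worry about overlooking faint branches, but your reporter shows the tips.

What catches my eye is that all your specimens share a labelling tool that acts during life. Such tools can change what they display, and a split-GAL4 line can apparently shorten arbors, misleading anyone who takes them for normal anatomy.

That error requires extrapolating to flies without the driver. Your window is for siblings of the same genotype, so any shortening will be present in them too, and belongs in your estimate.

Go ahead with this line alone. Measure about ten brains to gauge the spread, add more until the range of edge positions settles, and set the window around that range with a margin for movement.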